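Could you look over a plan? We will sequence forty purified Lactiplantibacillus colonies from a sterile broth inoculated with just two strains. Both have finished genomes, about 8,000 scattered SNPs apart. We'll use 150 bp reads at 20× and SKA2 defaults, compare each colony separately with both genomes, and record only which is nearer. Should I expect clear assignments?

You are sending modest signals through a rigid cutoff, which ordinarily means that some real ones go uncounted. At 20×, SKA2's requirement for five copies of a k-mer can hide most true SNPs. That misleads anyone who needs the distances themselves, and they should choose a lower count, usually 3, with `ska cov`.

To mislead you, though, the loss would have to erase or reverse the difference between two comparisons. Dropout removes sites, and doesn't turn one strain's bases into the other's. Even if only a third of your 8,000 sites survived, each colony would lie over 2,500 SNPs from the wrong strain and close to zero from its parent.

So yes, expect clear assignments. Run the defaults as planned, and give each colony the name of the nearer genome.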